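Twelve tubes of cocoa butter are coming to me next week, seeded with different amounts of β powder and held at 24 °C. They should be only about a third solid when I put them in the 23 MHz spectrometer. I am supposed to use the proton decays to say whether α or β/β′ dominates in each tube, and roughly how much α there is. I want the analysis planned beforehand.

A quick answer could declare α dominant in tubes that are really β/β′. The ordinary three-term fit, with its one fixed sinc, books about a fifth of the signal as false α in β/β′-rich butter, and at such low solids it can reverse the verdict.

I therefore need about 100 µs of free induction decay joined to a CPMG train that follows the liquid down. Across that whole trace I'll estimate only non-negative weights for:

- 20 α shapes, exp[−½(t/T)²], with T equally spaced from 11 to 13 µs;
- 40 β/β′ shapes, exp[−½(Bt)²]·sin(At)/(At), with A equally spaced from 0.145 to 0.190 µs⁻¹;
- 300 decays, exp(−t/T), log-spaced with 100 apiece over 17–45 µs (more β/β′), 50 µs–2 ms (semisolid) and 2 ms–1.2 s (liquid).

B gets optimised first, starting around 0.06 µs⁻¹, and stays put afterwards. I'll pool both β/β′ groups and normalise every class to the total. That clears most of the phantom α, though the numbers are semi-quantitative. I'll name the dominant form this way and send close calls for diffraction.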